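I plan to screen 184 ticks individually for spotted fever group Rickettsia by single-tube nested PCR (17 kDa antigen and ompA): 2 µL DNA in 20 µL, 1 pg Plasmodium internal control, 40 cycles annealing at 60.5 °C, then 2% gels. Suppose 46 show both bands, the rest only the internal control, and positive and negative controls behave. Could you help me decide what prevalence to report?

Let's follow a rickettsial DNA molecule from tick to gel. Its bacterium may die during storage, but that costs us little, because PCR needs only an intact stretch of DNA. After extraction, the molecule has to land in our 2 µL aliquot and be copied alongside whatever inhibitors came from the tick. The Plasmodium band in all 138 negatives argues against substantial inhibition. Because it is added DNA, it doesn't prove good extraction, and a very light infection could be missed. Still, established tick infections usually supply many copies, and we would need about a dozen misses to push the estimate beyond its sampling interval. Nothing here suggests that.

Could our molecule instead be a stray amplicon from an earlier reaction? Nested PCR is most vulnerable when we open tubes to transfer first-round product, and here the molecule stays sealed inside throughout amplification. Contamination would also have to supply both targets to many samples while sparing the negative controls. With clean controls and complete agreement between the two genes, that is unlikely.

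So we report 46 of 184, or 25.0%, of the tested ticks as PCR-positive for spotted fever group Rickettsia, with a 95% confidence interval of roughly 19 to 32%. The ticks were tested individually, so we need no pooling correction. This is the prevalence of rickettsial DNA, and we would sequence the ompA products if we wanted to name species or distinguish human pathogens from endosymbionts.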